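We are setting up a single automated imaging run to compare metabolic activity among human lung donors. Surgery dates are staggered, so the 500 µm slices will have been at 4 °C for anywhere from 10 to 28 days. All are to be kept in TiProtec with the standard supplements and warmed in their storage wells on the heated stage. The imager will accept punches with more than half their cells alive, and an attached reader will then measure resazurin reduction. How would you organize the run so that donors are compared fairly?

The largest avoidable bias is in your storage solution. Leave out the iron chelators, deferoxamine and LK 614, for every donor. They make little metabolic difference through two weeks, but in lung slices warmed in their storage solution they can lower activity about twofold at three weeks and fivefold at four. Your earliest donors would appear sluggish simply because they waited longest. The imager could still accept their punches, since automated live/dead counting is as blind to this loss as counting by eye.

Organize the work in this order.

1. As each donor arrives, culture the slices overnight and measure fresh resazurin reduction. Keep the reader settings fixed throughout the project.
2. Distribute 4 mm punches from the same slice randomly into a main set without chelators and a small check set with 100 µM deferoxamine and 20 µM LK 614.
3. Refrigerate each in 500 µL of its solution plus 1% penicillin/streptomycin, and leave the liquid unchanged.
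4. On the day, give every punch three hours at 37 °C in its storage well, staggering plates if necessary.
5. Move triplicates into warm, phenol-red-free DMEM/F-12 with resazurin for two hours. Include blanks, and image separate punches.
6. Compute 100 × (stored reading − blank) / (fresh reading − blank) for each donor and formulation, and plot it against days stored.
7. Judge formulations and accept batches by this retained activity, using the images as supporting information.

The check set matters because the evidence is sparse and may not apply to diseased lungs. If tissue is precious, try the paired comparison at 28 days beforehand.

Omitting chelators will not erase storage effects, as roughly half the activity is gone by four weeks regardless. Use the fresh readings to verify any donor ranking. Better still, schedule several runs so that nobody's tissue waits beyond 14 days.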